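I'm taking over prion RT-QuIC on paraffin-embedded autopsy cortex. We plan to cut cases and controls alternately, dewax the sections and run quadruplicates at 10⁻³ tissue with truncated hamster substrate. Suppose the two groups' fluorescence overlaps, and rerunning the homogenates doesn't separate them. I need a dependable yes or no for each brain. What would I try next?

A rerun repeats only the last stage of the procedure. It can clear up chance events, but whatever entered a sample earlier is still in the tube.

Here the earlier stage is sectioning, where each control follows a case and could inherit its prions. Also, 10⁻³ lies in the range where dewaxed negatives react in some laboratories, for no established reason. Blaming inhibition would send me after the lesser risk, while diluting straight away could mask contamination and lose weak cases.

I'd therefore return to the blocks, remove each face with a new blade, sample with another and retest. With carry-over excluded, I'd titrate positives, weak ones included, against dozens of matched negatives from 10⁻² to 10⁻⁸. All calls would then be made at the one dilution with the clearest gap, and my first candidate would be 10⁻⁴ tissue, a thousandfold dilution of 10% homogenate.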